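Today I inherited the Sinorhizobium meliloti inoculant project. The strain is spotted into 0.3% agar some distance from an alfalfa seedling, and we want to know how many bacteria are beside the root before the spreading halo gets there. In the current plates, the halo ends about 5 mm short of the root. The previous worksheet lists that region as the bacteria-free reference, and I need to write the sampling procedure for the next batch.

I cannot call that region free of bacteria just because I can see through it. Around swimming Bradyrhizobium diazoefficiens, clear agar can carry about 10⁷ CFU/ml at 4 mm beyond the edge, and about 10⁸ between colonies. A steep exponential drawn from an assumed visibility threshold can miss the outer count 100-fold. Hazy agar can mask cells, and motile ones may precede the halo. My species and agar differ, so I must measure my own values.

My reference will be a separate uninoculated plate with a seedling. On test plates, I will sample several measured positions from far outside toward the halo, including beside the root, and extend the pilot until nothing is detectable.

Each 100 µl of agar goes into 900 µl of sterile diluent for a 30-second vortex, a 10-minute shake and another vortex. I will plate triplicate 20 µl drops from 10⁻² to 10⁻⁶ total dilution, going to 10⁻⁸ within the halo. Dividing colonies by the product of 0.02 ml and total dilution gives CFU/ml. Only then can I say whether cells have arrived.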